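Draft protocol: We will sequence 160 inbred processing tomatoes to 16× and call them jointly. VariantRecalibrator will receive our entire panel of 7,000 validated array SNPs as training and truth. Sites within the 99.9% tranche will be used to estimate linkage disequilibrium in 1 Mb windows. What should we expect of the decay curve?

Comments: Validation on one platform is standing in for good measurement on a second. Where the two part company, a filter learns from flawed readings and probably becomes too forgiving.

Here, array SNPs with poorly mapped or strand-biased reads would shape the model, and the tranche would force it to retain nearly all of them. False SNPs admitted with them would correlate weakly with their neighbours. The curve will therefore probably fall too steeply, understating haplotype length, although the evidence is indirect. Validated markers need hard filtering on this callset's annotations first.

1. Retrieve the panel's records from the raw calls.
2. Drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and count the remainder.
3. Recalibrate the raw calls with that remainder as both training and truth, which should bring the curve closer to one from high-coverage samples.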